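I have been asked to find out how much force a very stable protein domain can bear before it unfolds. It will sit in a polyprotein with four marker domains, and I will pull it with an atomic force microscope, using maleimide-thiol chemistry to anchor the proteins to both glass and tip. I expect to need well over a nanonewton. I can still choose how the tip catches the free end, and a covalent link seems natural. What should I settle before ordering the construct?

The pickup matters most. I am tempted by a covalent bond because it sounds unbreakable, but what I need is a whole tether that survives high force. On these anchors, bench experience is that SpyTag/SpyCatcher pickup tops out lower than the reversible Fgβ/SdrG handle, which exceeds 2 nN. I can't assume a size for that gap. Nor can I pin it on the pickup bond, since the polyprotein and tip protein differ too.

Loading history might explain it. Stretching can trigger ring hydrolysis, which strengthens a maleimide-thiol adduct, and a reversible handle lets anchors be pulled repeatedly. A covalent tether gets one pull and may break while its anchors are still weak. But another link could be failing, or fewer tethers could simply give a lower maximum. I don't need to resolve that to choose.

My steps are these.

1. I will put Fgβ on the polyprotein and SdrG on the tip, with aminosilane and maleimide-PEG on the glass and silicon nitride.
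2. I will run a pilot in PBS at 22 °C and 1.6 μm/s. The experience comes from GB1 and Cpe0147 C1 polyproteins, so I need to check what my own construct reaches.
3. I will accept only single tethers with the full fingerprint, which for my markers means four steps of about 18 nm.
4. I will calculate each loading rate as retraction speed times the slope of force against piezo displacement just before rupture, because faster pulling raises detachment forces.
5. I will compare runs by medians and upper percentiles, since maxima grow with the number of events.
6. If the domain never unfolds, I will report it as stable only up to the forces those tethers reached.

Nothing in this job requires covalent pickup. I am ordering the reversible construct and will set my force range from the pilot.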